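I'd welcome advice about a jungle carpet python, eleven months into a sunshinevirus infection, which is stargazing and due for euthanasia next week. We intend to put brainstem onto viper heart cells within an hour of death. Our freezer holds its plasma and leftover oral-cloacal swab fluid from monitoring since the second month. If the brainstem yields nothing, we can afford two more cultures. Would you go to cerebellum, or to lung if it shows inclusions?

Most people would blame a failure on virus dying between necropsy and inoculation, but your one-hour interval makes that unlikely.

I am more concerned that every candidate on your list earns its place through pathology. What you see under a microscope is the sum of months of injury, whereas a culture detects only what is infectious on the day of sampling. Moving from one lesion to the next can mean making the same mistake again.

In persistently infected carpet pythons, neither brain lesions nor lung inclusions signal recoverable virus. The brain damage may be partly the immune system's doing, but that is unproven. You could use all three cultures and come away believing that an infected snake had cleared the virus.

Your best prospect is already in the freezer, because oral-cloacal swabs yield virus where brain does not. Test the whole series by qPCR and pick the highest load. Loads fluctuate and are generally lower beyond about seven months, so an early sample may beat a terminal one, though I would also swab several times this week. Vortex, clarify and filter the fluid at 0.45 µm, and include antibacterial and antifungal agents to control contamination. Give the next culture to pooled liver and kidney, homogenised and clarified. I would run those two first, send the brainstem for histology, and hold your third culture for another high-load swab.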